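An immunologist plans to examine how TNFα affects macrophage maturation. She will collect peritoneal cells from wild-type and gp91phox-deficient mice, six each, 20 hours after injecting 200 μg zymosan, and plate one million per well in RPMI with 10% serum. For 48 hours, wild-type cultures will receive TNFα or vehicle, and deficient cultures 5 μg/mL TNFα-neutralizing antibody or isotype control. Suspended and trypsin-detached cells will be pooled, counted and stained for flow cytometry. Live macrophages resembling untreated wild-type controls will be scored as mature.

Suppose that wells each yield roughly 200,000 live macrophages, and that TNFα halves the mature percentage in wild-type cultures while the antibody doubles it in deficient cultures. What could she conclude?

A mature percentage can change because cells change phenotype or because one subset disappears. TNFα can influence survival, so selective death needs weighing against the counts.

As an illustration, a wild-type control well that is 60% mature contains 120,000 mature and 80,000 immature macrophages. Reaching 30% solely by killing mature cells would leave about 114,000 in total. Likewise, doubling the mature percentage in deficient cultures solely by removing immature cells would halve the total. Instead, all wells yield roughly 200,000, so the absolute number of mature cells halves with TNFα and doubles with antibody. Death could explain this only if growth or improved survival of the other subset almost exactly replaced the losses in both experiments, which is unlikely. Recovering 200,000 from a million plated cells is unsurprising, since a 20-hour zymosan exudate is rich in short-lived neutrophils.

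Harvesting could also distort the result if treatment changed adhesion or trypsin removed markers. Pooling suspended and detached cells addresses the first, and the similar yields support comparable recovery. Trypsin may reduce some epitopes, but the reference and treated wells are processed alike, so it is unlikely to create opposing twofold shifts.

She could reasonably conclude that added TNFα restrains acquisition of the mature phenotype in wild-type macrophages, and that endogenous TNFα contributes to the maturation defect in gp91phox-deficient cultures, where neutralising it promotes maturation. Selective death is not a plausible main explanation. The conclusion concerns maturation as defined by surface markers, and it leaves open whether TNFα acts directly on macrophages or through other cells in the exudate.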